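Dear colleague,

A hasty reader of a brain blot takes the amyloid precursor protein band for the secreted form. But the full-length protein runs almost alongside it, and an antibody against a domain they share lights up both, so secretion is overstated.

Microbiologists can likewise miscount plasmids. A large DNA circle stays in the gel's well until an enzyme opens it, and may then land on a linear plasmid of similar size. Two molecules are recorded as one. In both cases, position is mistaken for identity.

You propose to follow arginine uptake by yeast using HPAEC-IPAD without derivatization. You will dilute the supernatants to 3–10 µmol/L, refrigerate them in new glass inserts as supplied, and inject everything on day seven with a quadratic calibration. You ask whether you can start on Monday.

Your assay also trusts one position, which anything eluting with barely retained arginine will share and enlarge. The peak is your band, and its hidden companion comes from the inserts. Early samples wait longest and gain most, which would exaggerate uptake.

People expect glass to cause losses, but unwashed glass adds apparent arginine, perhaps 2.5 µmol/L in a cold week, though data are sparse. Unlike those proteins and plasmids, this companion can simply be kept out. Use polypropylene throughout, and before starting, inject water from both container types, fresh and after seven days. Keep samples above twenty times the stored blank's apparent concentration.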